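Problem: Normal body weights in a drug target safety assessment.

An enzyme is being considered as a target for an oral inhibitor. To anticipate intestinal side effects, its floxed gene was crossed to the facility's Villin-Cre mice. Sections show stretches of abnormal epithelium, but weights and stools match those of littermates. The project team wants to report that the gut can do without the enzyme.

Possible cause: Crypts that never recombined may be sustaining the animal. Villin-Cre lines differ. For Lsd1, Tg(Vil1-cre)20Syr tends to spare a sizable minority of the lining and leave mice healthy, while full deletion with JAX 021504 causes poor growth and diarrhea.

Remedy: Hold the report and look up the driver's allele. Stain Swiss rolls of all three small intestinal segments and colon from several mutants for the enzyme, using stroma as the positive control if it expresses the protein. Deletion PCR cannot show completeness. Divide positive crypts by total crypts scored, separately by segment and animal.

Unless that fraction is near zero, conclude only that partial loss is tolerated. Rebreed with another driver, such as JAX 021504, and verify it before enlarging the colony. Weigh mutants and Cre-negative fl/fl littermates from two weeks old, and restain at necropsy.

Caution: Masking is inferred from a single gene, and experience elsewhere is mixed. Floxed alleles recombine differently, so test each pairing yourself.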